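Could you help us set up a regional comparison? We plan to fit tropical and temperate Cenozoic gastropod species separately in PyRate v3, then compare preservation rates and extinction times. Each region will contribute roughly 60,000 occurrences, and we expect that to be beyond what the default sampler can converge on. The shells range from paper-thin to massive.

Those shells make Gamma preservation heterogeneity (-mG) tempting, but start both regions on Gibbs sampling without it. In some large genus-level bivalve and brachiopod datasets, Gibbs chains with -mG jump after looking stable, whereas estimates without it nearly equal those from Metropolis-Hastings. Don't presume gastropod species are exempt.

Within each region, check ten age-randomised replicates for late jumps and compare their preservation rates per bin. Where they diverge widely, reseed the two extremes, keeping their ages; conflicting reruns mean non-convergence. Pool converged replicates within regions, and report that preservation differences among species were not modelled.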